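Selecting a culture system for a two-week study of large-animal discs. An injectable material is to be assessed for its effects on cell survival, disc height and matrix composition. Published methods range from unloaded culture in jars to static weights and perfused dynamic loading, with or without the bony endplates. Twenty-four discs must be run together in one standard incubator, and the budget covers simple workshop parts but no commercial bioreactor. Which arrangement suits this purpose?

I would use bovine tail discs in individual vented jars under a static load of about 0.2 MPa. Unloaded discs swell, confounding height and matrix results, while dynamic loading is hard to build for 24.

- Remove the bone but keep the cartilage endplates, and jet-wash them to clear clots that block nutrition. Keep thin bony endplates only if you need rigid fixation.
- Load through porous platens using soft, calibrated stainless springs, adjusted daily as the discs settle. A 22 mm disc needs about 75 N, so dead weights would total over 180 kg.
- Use about 50 mL of DMEM per disc with 5 to 10% serum, ascorbate and antibiotics, changed every two to three days.
- Allocate eight discs each to intact, sham-injected and treated groups, balanced by animal and level, with extra discs from the same tails for day 0 values. The outer annulus of controls can gain water in culture, making treated discs look dehydrated. This varies between labs and may not happen under constant load, so check any water content difference against day 0.
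- Preload overnight before taking baseline height with a dial gauge, and always measure under the same load.

Pilot three or four discs for the full fortnight and check viability at the centre. If it is poor, use smaller discs and stir the medium.

Alternating manually between day and night loads is better if height recovery matters. If the material must resist extrusion during movement, add a cyclic test on a materials testing machine afterwards.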